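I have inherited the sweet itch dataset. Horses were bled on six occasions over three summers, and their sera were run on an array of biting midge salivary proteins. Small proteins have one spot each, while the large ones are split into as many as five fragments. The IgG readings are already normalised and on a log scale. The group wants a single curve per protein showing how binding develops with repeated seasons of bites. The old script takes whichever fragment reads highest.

Before reusing that script, I need to know what the highest fragment is doing. If it was near its limit at the first bleed, I would be drawing that limit six times, whatever happened elsewhere in the protein. My first thought was to count how often the winner changes, but a fragment stuck at the top would pass that test perfectly.

What I really need to ask is whether the fragments travel together. I will take each horse and protein, get Pearson's r over the six bleeds for all fragment pairs, and average across pairs and horses to tame the noise. Barely reactive proteins will give me a baseline. Any strongly bound protein that fails to exceed it gets flagged.

Then I will plot fragments over time, flagged proteins first, and see whether the raw intensities crowd the scanner's upper limit. Parallel curves mean that either summary will do. One unsaturated riser among silent fragments means that the maximum can stay. A high, motionless curve above moving ones means that I must rescore.

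In that case I will use (x₁ + … + xₖ)/k on the log readings, with the same k fragments at all bleeds. One-spot proteins need no alteration. I am tempted to drop the bright fragment, but it could be the horses' main target, so it stays in. If there is a spare slide, I will ask for irrelevant monoclonal antibodies with a suitable detection reagent. A blank result would count against the spot simply being sticky.

How much would I recover? With five fragments, four of them rising by d, the mean rises by 0.8d while the maximum stays put. With fewer risers it could still look almost flat. I will therefore overlay the mean, the maximum and the separate fragments, and report the dominant region apart from the rest wherever averaging is insufficient.

Support for this pattern is slim, and I cannot assume it applies to midge proteins. The plots come first.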